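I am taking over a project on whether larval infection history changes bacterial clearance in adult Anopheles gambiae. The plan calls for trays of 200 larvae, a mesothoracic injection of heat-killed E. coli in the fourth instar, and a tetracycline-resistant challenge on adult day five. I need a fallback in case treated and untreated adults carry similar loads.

I could add more mosquitoes, but first I should ask how long the treatment lasts. Anything digestible that cannot renew itself will dwindle, and the defences it arouses may dwindle with it. My dead cells have to cover pupation and five more days, and they probably don't. A bigger sample would just make me more confident in a misleading negative.

What is known, though from only one colony, is that killed E. coli leaves adults essentially unprotected, while live E. coli or undegradable beads bring loads down by roughly 60–80%.

So my fallback is a fresh, live, tetracycline-sensitive culture at an OD600 near 5. I'll inject 69 nL, aiming for 34,000 colony-forming units, and count the challenge on tetracycline. Beside it I'll run untreated, LB, killed-cell and microsphere groups, to see whether lasting is enough without being alive.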